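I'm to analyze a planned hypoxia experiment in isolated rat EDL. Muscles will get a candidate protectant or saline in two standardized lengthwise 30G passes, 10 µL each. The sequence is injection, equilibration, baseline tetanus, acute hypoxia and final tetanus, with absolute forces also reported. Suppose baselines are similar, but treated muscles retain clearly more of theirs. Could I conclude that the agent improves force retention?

There's an invasive step ahead of a functional readout, and a slim wound can silence much of a fibrous tissue, probably by knocking out whole fibers. These passes alone cost roughly 30% of maximal specific force, mainly at high frequencies, with no measurable extra from the saline.

For that to masquerade as hypoxic loss, though, it would have to fall between my two measurements. Our baseline comes after injection, so the deficit is already in the denominator. Nor does puncture appear to change the fraction surviving acute hypoxia, which is about two-thirds in untreated, needled and saline-injected EDL alike.

The ordinary reading would hold. I'll divide each final force by its own baseline, compare the groups as planned, and report a clearly higher fraction as better retention than with saline.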